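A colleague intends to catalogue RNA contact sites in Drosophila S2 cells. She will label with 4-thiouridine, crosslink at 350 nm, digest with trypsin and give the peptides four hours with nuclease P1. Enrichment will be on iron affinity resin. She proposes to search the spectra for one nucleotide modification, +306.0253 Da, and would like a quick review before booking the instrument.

That mass belongs in the search, but she should try +385.9916 Da beside it. Enzyme specificity alone is an unreliable guide to which adduct leads. When yeast is labelled with 4-thiouracil, crosslinked at 350 nm, digested twice with P1 and enriched on TiO₂, this heavier form is identified most often. It has two phosphates, with the second largely on the nucleotide.

That order may not carry over to flies, a short digestion or iron resin, particularly as TiO₂ might favour species with two phosphates. Checking takes only another search of her data.

She should compare her proposed search with one containing both masses, allowing two missed cleavages and filtering each to a 1% false discovery rate. Added matches need convincing fragment ladders. Any with the extra phosphate on a serine, threonine or tyrosine outside the crosslink site are crosslinked phosphopeptides, and ambiguous ones need a lambda phosphatase control.

I recommend booking the instrument, then retaining the heavier adduct if it adds sound matches and removing it from this analysis if it doesn't.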